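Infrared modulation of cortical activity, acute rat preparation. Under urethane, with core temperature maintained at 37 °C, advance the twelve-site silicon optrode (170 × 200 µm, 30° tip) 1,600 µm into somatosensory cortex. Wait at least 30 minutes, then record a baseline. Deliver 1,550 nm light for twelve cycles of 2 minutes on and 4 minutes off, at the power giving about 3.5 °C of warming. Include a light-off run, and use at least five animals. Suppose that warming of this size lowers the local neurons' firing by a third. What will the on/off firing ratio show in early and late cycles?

I first want to know whether each off period really resets the tissue, because leftover heat would depress the denominator and pull later ratios towards 1. Heat diffuses through brain at roughly 0.14 mm² per second, so a millimetre-scale warm region settles in seconds to tens of seconds, helped by blood flow and the silicon shaft. Four minutes is ample. Lasting injury is also unlikely from brief excursions to around 40.5 °C at most.

Next I think about drift, since the run lasts 72 minutes, the tissue may still be recovering from insertion, and urethane produces spontaneous changes in cortical state. Comparing each on period with its neighbouring off periods cancels most of the slow change. Even a 30% drift over the run is only about 2.5% per cycle. State switches will scatter individual ratios, but they would have to lock to the light to bias the average, and the light-off run shows their size.

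Warming can also shrink spikes slightly, losing those near the detection threshold. That could deepen the apparent drop in a simple threshold count, but it should barely affect well-isolated units, and it would be the same early and late.

I therefore expect an on/off ratio of about 0.67 in both early and late cycles, with recovery between exposures and no systematic trend. Including the first seconds of warming and cooling might raise it to roughly 0.7, so I'd compare the last minute of each phase, using clearly resolved spikes. The light-off run should give about 1.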